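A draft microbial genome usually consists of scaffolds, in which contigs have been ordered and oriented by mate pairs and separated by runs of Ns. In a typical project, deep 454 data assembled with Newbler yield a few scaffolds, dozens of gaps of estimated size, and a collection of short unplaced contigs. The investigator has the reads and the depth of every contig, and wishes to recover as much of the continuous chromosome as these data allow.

Many gaps mark repeats whose copies were collapsed into one contig. Two properties govern how that contig is put back. First, it may overlap its neighbours by hundreds of bases, so concatenation creates duplications. Second, its tip may continue into sequence found beside only one copy. At all other copies, a true overlap ends in a mismatch, which an end-to-end rule rejects and an untrimmed merge writes into the genome.

1. Compare the terminal 1,000 bases of each gap flank with all contigs by BLASTN, on both strands. Working thresholds are identity above 95% and E below 1e-10 over the aligned segment.

2. Admit correctly oriented hits that extend into the gap, including those with unaligned repeat tips. Estimate copy number as contig depth divided by single-copy depth. No tip-length limit has been established, so inspect the alignments and check whether each tip matches another gap's flank.

3. Search again from each addition until the sides meet, permitting reuse of repeats.

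4. Align the path and trim disagreeing repeat tips. The unique flank takes precedence because its reads come from this locus. Form the consensus afterwards, counting overlaps once.

5. When paths exist with and without an element, test the insertion first. A target-site duplication can produce a false direct join that mapping misses.

6. Compare the fill with the gap estimate. A deficit of one repeat suggests a tandem; correctly spaced pairs across two copies joined by 50 Ns show that one exists somewhere. An excess may be a strain-specific insertion, supported by clipped reads from the empty site.

7. Retain similar partial-depth alternatives as variants. Assigning them to strains takes further data.

8. Remap pairs, re-examine joins below about fivefold depth, and polish repeat interiors with long-insert pairs anchored in unique sequence.

The procedure cannot supply unsequenced DNA, and ribosomal operons and long arrays of short repeats generally require PCR.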